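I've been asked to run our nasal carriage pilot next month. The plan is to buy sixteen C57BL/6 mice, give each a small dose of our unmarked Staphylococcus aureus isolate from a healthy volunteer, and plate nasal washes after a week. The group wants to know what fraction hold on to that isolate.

Colonies will grow from any S. aureus in those noses, whoever put it there. Purchased mice can yield another strain of the same multilocus sequence type and no detectable inoculum, probably because a resident excludes it. I can't assume our combination is exempt. I'll culture noses and feces on arrival, cage sham controls separately, and spa type 14 random endpoint colonies per mouse against our stock and inoculum. Shared types or missing baselines will need genome comparison. I'll count only mice whose colonies match ours, with that strain absent from baseline and controls.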